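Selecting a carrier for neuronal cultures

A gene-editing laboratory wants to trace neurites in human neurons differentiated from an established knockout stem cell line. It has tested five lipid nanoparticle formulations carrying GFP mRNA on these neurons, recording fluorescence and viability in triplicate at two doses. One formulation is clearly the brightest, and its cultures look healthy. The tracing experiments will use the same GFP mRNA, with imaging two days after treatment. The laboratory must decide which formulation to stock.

A reporter screen can mislead when the reporter stands in for a different cargo. Particles that excel with a short GFP transcript may be inferior at delivering long Cas9 mRNA together with a small guide, so a carrier intended for editing has to be judged by editing. Here, however, the knockout is already in the cells, and the particles will carry the very transcript used in the screen. Fluorescence is the desired result, and the usual ranking by brightness is appropriate. The selection proceeds as follows.

1. Check that the formulations were compared at equal RNA dose and cell density, with identical instrument settings and no detector saturation. Use readings taken near the intended imaging time.
2. Find the median fluorescence of live cells in each well and subtract the value for untreated neurons. Record the fraction of positive cells too, since this determines how many neurons can be traced.
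3. Average the three wells for each formulation and dose. Rank the formulations within each dose, expressing any advantage as a ratio of these averages.
4. Exclude conditions that reduce survival or cause neurites to bead or retract, because such damage would distort the measurements.
5. Take the brightest remaining formulation, and use the lower dose if it shows fine processes clearly. Where candidates differ by no more than ordinary batch variation, let tolerability and price decide.
6. Verify the labeling with a new particle batch on the next differentiation, as for any reagent bought in quantity, and place the order.

The laboratory can thus go ahead with its bright, well-tolerated formulation and set the dimmer ones aside. Loading the candidates with Cas9 and sequencing the cells would contribute nothing to this decision.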